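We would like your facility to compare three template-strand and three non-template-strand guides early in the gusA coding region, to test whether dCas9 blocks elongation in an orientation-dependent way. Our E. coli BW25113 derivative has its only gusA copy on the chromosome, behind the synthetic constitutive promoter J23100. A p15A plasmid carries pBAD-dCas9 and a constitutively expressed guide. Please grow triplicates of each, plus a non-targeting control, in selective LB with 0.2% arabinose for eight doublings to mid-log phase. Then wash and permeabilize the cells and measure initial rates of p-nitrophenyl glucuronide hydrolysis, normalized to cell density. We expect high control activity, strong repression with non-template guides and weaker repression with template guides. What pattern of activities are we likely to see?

Let's start with whether anything besides the guides could move the readout. Arabinose is a sugar as well as an inducer, but BW25113 lacks araBAD, so it won't be consumed appreciably, and 0.2% should give sustained induction. LB has too little glucose to shut down pBAD. Sugar effects on native gus regulation don't apply either, because J23100 drives the only copy.

Could enzyme made before induction hide repression? GusA is stable, but eight doublings dilute it 256-fold. Even if dCas9 takes two doublings to accumulate, carryover is only around 2% of control. Leaky dCas9 expression would just start repression earlier.

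Then dCas9 and the antibiotic can both burden growth, but the non-targeting control shares those costs, and you're harvesting at mid-log and normalizing to density. An individual guide could have an off-target effect or bind poorly, though that is unlikely to track strand across three guides each. As for the assay, permeabilization removes dependence on glucuronide transport, washing removes coloured medium and residual sugar, and initial rates should track the amount of enzyme.

That leaves the roadblock itself. Within the coding region, dCas9 mainly meets polymerase that is already elongating. When the guide pairs with the non-template strand, polymerase runs into the PAM-proximal side of the complex and tends to stall. With a template-strand guide, it arrives from the PAM-distal side and can more readily unzip the guide–DNA hybrid and continue.

So I'd expect high control activity, low activity with non-template guides, plausibly a few percent to a fifth of control, and much more with template guides, perhaps half to nearly all of control. Those ranges are rough and individual guides will scatter, but the ordering should be the one you predict. I'd run the comparison as you've designed it.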